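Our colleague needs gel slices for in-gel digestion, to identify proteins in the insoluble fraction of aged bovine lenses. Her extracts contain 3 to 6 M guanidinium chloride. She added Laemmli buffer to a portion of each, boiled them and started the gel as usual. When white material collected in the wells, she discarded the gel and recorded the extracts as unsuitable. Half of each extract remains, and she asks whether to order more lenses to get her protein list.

She should try the remaining extracts first. The white material was almost certainly guanidinium dodecyl sulfate, and enough protein for identification can enter a gel while it forms. Her attempt lacked matched salt and a pause to clear the wells.

She should dilute each extract to 3 M, adding water equal to V(C/3 − 1) for volume V and molarity C, and recalculate her loads. Four parts sample are then boiled with one part 5× Laemmli buffer and loaded at once. The gel runs at 80 V until the deposit is visible and the dye has moved into the stacking layer. Both must happen, or rinsing may carry off the sample. With the supply off, she should rinse out the wells and put fresh running buffer in the gel compartment, then complete the run and stain with Coomassie.

Even lanes with distinct bands can be sliced for digestion. The procedure has had little validation, so a known mixture, run with and without guanidinium in widely spaced lanes, should accompany them. Persistent distortion would justify ethanol precipitation.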